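A fly neuron making inactivated tetanus toxin light chain can branch slightly abnormally, possibly because some activity remains. That construct is the control for the active version, which blocks synaptic release. When both shift branching the same way, comparing them understates the change.

Similarly, PIR3.5, the "inactive" partner of the kinase inhibitor IPA-3, kills more cells than the inhibitor in certain leukaemia lines, for unknown reasons. Counting those deaths as background exaggerates the inhibitor's side effects. Both controls move the outcome themselves.

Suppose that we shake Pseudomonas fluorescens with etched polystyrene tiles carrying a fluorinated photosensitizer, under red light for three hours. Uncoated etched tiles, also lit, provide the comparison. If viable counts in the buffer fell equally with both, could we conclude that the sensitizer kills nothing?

| Part | Flies | Leukaemia | Tiles |
|---|---|---|---|
| Comparator | Inactivated protein | PIR3.5 | Bare plastic |
| Own effect | Altered branching | Death | Possible capture |

We could not, since capture on one surface might equal killing on the other. As with PIR3.5, the treatment need not share its comparator's activity.

A hydrophobic fluorinated coating can nearly eliminate the E. coli loss seen with roughened acrylic, probably because fewer cells stick. Subtracting the bare loss then understates killing. Whether these tiles behave likewise needs checking, so add dark runs of both, with three replicates throughout. If coated tiles lose almost nothing in darkness and the bare runs agree, credit essentially the whole coated loss to photosensitization.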